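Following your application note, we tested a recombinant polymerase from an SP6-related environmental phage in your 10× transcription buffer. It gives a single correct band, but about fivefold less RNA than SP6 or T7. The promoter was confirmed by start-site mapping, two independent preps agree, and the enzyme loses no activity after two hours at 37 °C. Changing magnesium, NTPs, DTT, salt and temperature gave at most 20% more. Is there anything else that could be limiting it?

I'd test pH next. Standard buffer is near pH 8, but some SP6 relatives peak sharply around 6.5, with little gain at 7.0. Yours may not, so titrate from 6 to 9 in half units, using 40 mM MES at 6.0 and 6.5, where Tris buffers poorly. Measure pH in the complete mix, and confirm gains by full-length RNA yield.

Otherwise, suspect initiation or promoter escape, since mapping confirms the start site but not promoter strength. Compare your template with versions carrying about 30 native bases upstream and 10 downstream, taken from two or three of the phage's late promoters. Check the products on a 20% denaturing gel, because abortive transcripts are easily missed.

Next, titrate template and enzyme separately over a tenfold range. A gain from extra template suggests weak promoter binding. A gain only from extra enzyme suggests slow turnover or a low active fraction, which both preps could share. Add pyrophosphatase if reactions turn cloudy.

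If nothing helps, the enzyme may simply be slower than SP6. Since it is stable, use more and incubate for four to six hours.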